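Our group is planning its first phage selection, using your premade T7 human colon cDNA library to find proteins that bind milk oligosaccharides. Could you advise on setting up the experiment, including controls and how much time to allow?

I'd pan against biotinylated oligosaccharides on streptavidin plates and allow seven to nine weeks, including validation. I'm not the supplier, so confirm the host strain and titer on your datasheet.

- Coat with about 1 µM glycan, ideally a multivalent conjugate, and block with BSA. Avoid milk, which contains competing sugars.
- Preclear 10^9 to 10^10 pfu on streptavidin and linker alone, then bind for an hour in TBS with 0.05% Tween 20 and 2 mM calcium chloride, which C-type lectins need.
- Wash five times initially and ten times in later rounds. Elute with 1% SDS, or free oligosaccharide for greater specificity.
- Dilute SDS eluates at least 200-fold into log-phase host and grow until lysis, usually one to three hours.
- Plan six to eight rounds, saving each pool. Glycan binders may gain only 10- to 15-fold per round, so three or four can leave rare clones too scarce to pick. The rate varies, so check plaques by PCR from round three and stop once insert sizes recur and sequencing confirms repeats, since extra rounds cost diversity.

Titer a no-glycan control every round, looking for tenfold enrichment over it, though this may come late. Confirm the coating with a suitable lectin. Include lactose-coated wells to identify general galactoside binders.

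Budget a week for setup, two or three for panning, and the rest for sequencing 48 to 96 plaques and retesting clones with free sugar competition. Check reading frames early, because many inserts encode irrelevant out-of-frame peptides.

Proteins needing glycosylation or disulfides may be missed in T7, so affinity pull-down with mass spectrometry is a good fallback.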